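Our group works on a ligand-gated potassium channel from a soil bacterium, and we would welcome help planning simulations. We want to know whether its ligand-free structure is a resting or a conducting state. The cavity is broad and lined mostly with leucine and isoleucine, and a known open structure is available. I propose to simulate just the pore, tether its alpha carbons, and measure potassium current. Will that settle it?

Tethered runs alone cannot settle it. In the calcium-free Aplysia BK pore simulated with CHARMM36m, backbone restraints produce an open-like current. On release, the inner helices close in slightly, the cavity loses most of its water, and the current falls about tenfold, whereas open BK carries on conducting. That is established for BK. Your channel has a similar cavity but may behave differently, so test it first.

1. Prepare the ligand-free and open pores identically. Keep lipids out of both cavities throughout, using dummy atoms that weakly repel only lipid tail carbons. This also puts any real gating by lipids out of view.
2. Equilibrate each for 50 ns with the backbone restrained.
3. Run a few 200 ns replicas of the ligand-free pore with tethers and a few without. Run the open pore untethered alongside them.
4. Follow cavity water and inner-helix spacing, and inspect for lipid entry and structural damage.

What you do next depends on which cavities dry.

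If only the untethered ligand-free pore compacts and dries, while remaining intact and free of lipids, the tethers matter. Measure and report currents for both its held and its relaxed conformation. This outcome would not show that the channel closes by drying in the bacterium, since the force field or the omitted ligand-binding domains could cause the compaction.

If the open control dries as well, look for invading lipids or collapse before you interpret either structure.

If everything stays wet, measure current untethered and continue counting water, because short runs or the force field can miss drying.

For the currents, ten replicas of at least 0.5 µs at 300 mV and 1 M potassium are a reasonable starting point. Some water remains even in a barely conducting cavity, so read hydration relative to the control. Base your state assignment on how the untethered pore compares with the untethered open one.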